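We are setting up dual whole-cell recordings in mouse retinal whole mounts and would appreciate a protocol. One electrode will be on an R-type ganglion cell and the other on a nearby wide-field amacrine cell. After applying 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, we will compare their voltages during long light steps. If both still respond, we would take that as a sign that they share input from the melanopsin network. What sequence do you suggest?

Plan on making the comparison with 1 μM ACET added to your bath. The three drugs you list leave part of the R-cell's OFF input running. Both cells could therefore respond to the same light for unrelated reasons, one through coupling to melanopsin cells and the other through ordinary rod or cone signaling. The leftover input relies largely on GluK1 kainate receptors, and ACET blocks most of it.

1. Record each pair in normal medium and then in L-AP4. The R-cell will switch from depolarizing to hyperpolarizing as its OFF input is unmasked.
2. Bring in D-AP5 and DNQX. The brief hyperpolarizations at the start and end of the light will become much smaller, which can make the block look complete.
3. Present 15-second steps covering about 11 to 13.5 log photons/cm²/s. On each channel, measure the last five seconds against baseline, following the lower envelope to reduce the influence of spikes. Look for offset bursts too.
4. Plot amplitude against intensity. Residual OFF input gives a modest hyperpolarization with a nearly level plot. An amacrine cell coupled to melanopsin ganglion cells gives a slow depolarization with a rising one.
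5. Run the series again about ten minutes later, then add ACET and repeat it. Laboratories have had mixed results, and this comparison shows how much leak your preparation has. The melanopsin-like amacrine response survives ACET.
6. Leave some pairs in the original three drugs for the same total time, so you can separate ACET's action from gradual wash-in or deterioration of the recordings.
7. Judge shared input from the four-drug traces. If the R-cell's response largely disappears while its partner keeps depolarizing, assign the lost component to the OFF pathway. If the R-cell has a response that ACET leaves unchanged, pursue another source, starting with current injection into each cell to test for coupling.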